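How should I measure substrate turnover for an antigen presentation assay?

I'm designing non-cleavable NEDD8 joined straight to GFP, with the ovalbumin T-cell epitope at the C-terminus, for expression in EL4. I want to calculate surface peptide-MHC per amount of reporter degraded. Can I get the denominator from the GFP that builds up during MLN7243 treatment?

Most people would subtract vehicle fluorescence from drug fluorescence. But that direct fusion is dim in EL4, so you would underestimate accumulation severalfold and inflate your presentation efficiency.

Put SIINFEKL between NEDD8 and GFP, which boosts the MLN7243 signal while keeping disposal rapid. It is also your epitope, so delete the C-terminal copy.

After 3 h with 10 µM MLN7243 or DMSO, divide fluorescence gained by intact protein gained on a blot, including flow-negative samples. Build the spacer version, and take your denominator from blots until its ratio resembles that of a proven ubiquitination-dependent, destabilized GFP.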